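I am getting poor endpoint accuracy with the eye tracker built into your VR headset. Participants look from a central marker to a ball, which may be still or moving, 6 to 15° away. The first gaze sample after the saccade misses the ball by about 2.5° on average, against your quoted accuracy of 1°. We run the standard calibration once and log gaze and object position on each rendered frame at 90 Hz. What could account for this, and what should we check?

The likeliest explanation is that the 2.5° combines tracker error with real saccadic error and timing. A quoted accuracy normally describes steady fixation near the centre of view, whereas the first sample after a saccade catches the eye before it has corrected its aim.

The quickest test is to have people hold their gaze on stationary balls at your usual positions, and compare the landing error with the median error 400 to 700 ms later. If it falls to about 1°, the tracker is performing as specified. Then check these in order:

1. Saccades normally undershoot by about 10%, or 0.6 to 1.5° here, and often more variably with moving targets. This appears as error back towards the central marker, followed by a corrective saccade. Report it as behaviour, using stationary balls as the baseline.
2. The first sample may be too early. At 90 Hz a saccade spans only three to five frames, and filtering can delay settling. Use the median from about 20 to 60 ms after offset, before any correction.
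3. Gaze and ball positions logged on one frame may describe different moments. A 40 ms lag at 20°/s adds 0.8°. Plot error along the motion against speed, and align the streams using gaze capture timestamps and frame display times. Some slope may remain because people also lag moving targets.
4. The headset may slip, and accuracy usually falls towards the periphery. Suspect this if fixation error grows with time or eccentricity. Adjust fit and lens spacing, validate every five minutes or so, and recalibrate above about 1.5°.
5. The coordinates may be mismatched. Calculate the angle between the gaze ray and the direction from that ray's origin to the ball's centre, in the same reference frame. Error that changes with head pose or ball depth points here.

If steady central fixation still misses by 2° after recalibration, send support a raw timestamped log, your software versions and the validation results.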